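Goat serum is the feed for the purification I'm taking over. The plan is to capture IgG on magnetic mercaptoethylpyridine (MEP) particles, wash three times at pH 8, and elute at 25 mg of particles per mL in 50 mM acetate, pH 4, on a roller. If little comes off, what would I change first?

What strikes me is how much solid shares one helping of dilute eluent. Crowded surfaces recapture what they shed, and probably blunt a weak solution's action as well. My IgG could mostly stay on the particles, and I might wrongly blame the species.

With rabbit antibody near this density, acetate strength and particle concentration can be more decisive than extra acid. Going from 50 mM to 0.5 M at pH 4 can lift release from below 20% to roughly 75%, with a dirtier product. That isn't found in every lab, and for goat it's only a suspicion.

To find out, I'd split loaded particles among 0.05, 0.1, 0.5 and 1 M acetate at pH 4 and 25 mg/mL, adding a more dilute set alongside. After ten minutes I'd assay goat IgG, run a gel for albumin, and pick the mildest buffer with an adequate yield.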